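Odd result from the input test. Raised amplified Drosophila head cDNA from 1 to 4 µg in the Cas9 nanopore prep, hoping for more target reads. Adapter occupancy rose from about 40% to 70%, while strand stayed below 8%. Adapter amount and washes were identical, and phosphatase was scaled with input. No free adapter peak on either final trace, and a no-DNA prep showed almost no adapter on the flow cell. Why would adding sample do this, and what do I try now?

My best bet is that adapters are attaching to the cDNA's abundant 3′ hydroxyls, which phosphatase leaves intact. Once dA-tailed, these ends probably join one adapter strand while the motor-bearing strand stays unligated. The adapter then follows the cDNA through cleanup and occupies a pore without delivering an insert. That fits the rise with input, the clean blank and the missing free adapter peak.

Block those ends first. Incubate 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µl of transferase buffer at 37 °C for two hours. Inactivate at 75 °C for 20 minutes, bead-purify, then dephosphorylate and cut as usual. Cas9 stays bound and shields one cut end, so digest it before dA-tailing with a thermolabile protease (56 °C for 10 minutes, then 70 °C for 15, adjusted for your enzyme). After ligation, wash with Short Fragment Buffer, since Long Fragment Buffer would lose much of your cDNA. You should see very little adapter in the first 30 minutes.

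If it persists, suspect incomplete blocking, then inserts so tiny that MinKNOW scores them as adapter. Look at your shortest reads, including failures. Primer sequence points to PCR debris, so clean the input twice with 0.6 to 0.7× beads if your targets exceed about 700 bases. Short inserts starting at guide sites point to stubs, so replace guides that match a PCR handle or cut within about 200 bases of an end. DNA may also carry unligated adapter through the beads, though your traces argue against that. Halving the adapter and adding a wash should help in that case.

To separate these, compare small preps with everything included, without Cas9 and without ligase. Run each for 20 to 30 minutes on a washed cell, with the complete prep last. Adapter signal that persists without ligase is carryover. If it needs ligase but not Cas9, blame unblocked ends or PCR debris, and if it needs both, blame the cuts.

If adapter falls but strand stays low, target ends are simply scarce. Add guides, or switch to biotinylated probe capture followed by PCR and a standard ligation library.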